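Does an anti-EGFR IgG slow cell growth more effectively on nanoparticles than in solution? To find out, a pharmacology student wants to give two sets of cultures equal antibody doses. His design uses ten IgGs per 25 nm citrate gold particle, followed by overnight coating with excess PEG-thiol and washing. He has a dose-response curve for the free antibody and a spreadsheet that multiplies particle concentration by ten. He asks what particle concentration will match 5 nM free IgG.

The dose on a washed particle is the antibody that remains, which may bear little relation to what was added. With particle concentration C, input ratio R, and retained fraction f, the dose is D = C × R × f.

The spreadsheet assumes f = 1. Yet overnight excess thiol and washing can leave adsorbed IgG below detection, even if it went on first at partial coverage. Displacement is the likely cause. He could then mistake missing antibody for ineffective antibody. A PEG linker ending in sulfur brings f to roughly one half, so he needs to anchor the IgG and then measure it.

1. React linker and IgG at 2.5:1, using 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate in HEPES-buffered saline (pH 8.6, 4 °C, overnight).
2. Incubate with bare gold (4 °C, two hours), starting at R = 10 and lowering it if particles aggregate.
3. Add excess 5 kDa methoxy-PEG-thiol (4 °C, overnight), then centrifuge and wash.
4. Prepare a matching batch without linker, because reports of the loss are inconsistent. Assay supernatants from either side of the backfill to trace the protein.
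5. Obtain particle moles as n = A450 × V/(εl), with V in liters, l in centimeters, and ε ≈ 1.1 × 10⁹ M⁻¹ cm⁻¹.
6. Treat that aliquot with DTT, then SDS (95 °C, 15 minutes), and remove the gold. Read protein mass m from fluorescently stained SDS-PAGE with PEGylated and unmodified standards. A missing band only places m below the faintest visible standard.
7. Calculate loading as N = m/(Mn), where M is about 150,000 g/mol.

Since N = Rf, the required concentration is C = 5 nM/N. That suggests about 1 nM linked particles, but each batch's measured N must set the dose. He should also confirm cell binding against PEG-only gold, because retained antibody is not necessarily active.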